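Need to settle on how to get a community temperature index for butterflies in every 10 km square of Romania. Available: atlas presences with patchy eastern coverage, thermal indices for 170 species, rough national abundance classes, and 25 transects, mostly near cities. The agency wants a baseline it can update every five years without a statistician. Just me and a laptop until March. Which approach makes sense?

I would use a presence-based index, the plain mean of the thermal indices of the species recorded in each square. The agency can repeat it in a spreadsheet. National abundance classes say little about local numbers, and 25 mostly urban transects cannot support a national abundance model.

Match the species names, fix a baseline period, ideally the latest five years or ten if records are thin, and count each species once per square. Start with a minimum of 15 species, then tune it by subsampling well-recorded squares to see where the index settles.

For squares below that minimum, pool records from the surrounding 30 by 30 km block, using only similar elevations, and mark the values as estimates. If large eastern gaps remain, fill them from a simple regression of the index on temperature or elevation, tested by withholding whole regions. Occupancy models would be better only with repeat visits and continuing statistical support.

Use the transects to compare indices calculated with and without counts. They should be close unless the locally common species tend to have higher or lower thermal indices than the rest. Try the abundance classes once as a sensitivity check, judging them against the count-based index, since such rough weights can add more error than they remove. Expect a presence index to respond more slowly to warming.

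Hand over the spreadsheet, frozen thermal indices and a short protocol. Specify that change is measured only in squares adequately recorded in both periods, or better eastern coverage could masquerade as a climate trend.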